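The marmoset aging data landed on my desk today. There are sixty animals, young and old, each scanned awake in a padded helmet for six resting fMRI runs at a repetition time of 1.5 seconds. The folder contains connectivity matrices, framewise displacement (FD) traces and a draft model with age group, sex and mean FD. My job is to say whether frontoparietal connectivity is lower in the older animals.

The draft treats equal averages as equal motion. Yet old animals might shift slowly while young ones twitch, and that difference could end up in my age coefficient.

I need the whole trace. Per run, I will take the mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale. Wavelets will give me the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. MATLAB's wfbmesti adds three Hurst estimates of persistence. After averaging within animals and standardizing, I will extract principal components, compare the ages on them, and use the first five as covariates.

That number comes from young adult humans, so my essential check is whether motion remains. I will regress the components from connectivity and keep adding more until partial least squares on the features predicts the residuals no better than under permutation. I will also compare loadings across split halves.

I will report both models. A surviving effect could still reflect breathing, and a shrinking one could mean I removed real aging variance.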